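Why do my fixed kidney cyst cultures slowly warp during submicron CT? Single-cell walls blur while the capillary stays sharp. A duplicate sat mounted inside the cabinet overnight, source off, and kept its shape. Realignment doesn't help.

Most likely heat or X-rays from the source are changing the cysts or the gel around them. Your overnight duplicate argues against ordinary settling or leakage, and the sharp capillary largely clears the stage and focal spot. Realignment fails because different walls move in different directions.

I'd consider these causes, starting with the easiest to address:

1. Radiant heat from the nearby source is deforming the walls or making the gel creep, which your source-off control didn't test. Wrap the capillary in a few snug layers of reflective Mylar, which reflects heat while absorbing few X-rays, and check rotation clearance. Warm up the scanner for an hour, let the sample equilibrate at running temperature, and move the source back if you can. Waiting alone won't remove the heat.

2. Irradiation is making the matrix or tissue shrink or soften. Matrigel, if you use it, is already fragile after PFA alone. Fix with 2 to 4% PFA plus 0.5% glutaraldehyde for 30 to 60 minutes, accepting extra autofluorescence, then set a small piece in 1.5% low-melting agarose. Reduce dose with fewer projections and about 0.25 to 0.5 mm of aluminium at the source.

3. Small bubbles are growing and pushing the cysts around. Check the whole capillary, including outside the field of view. If you find any, remount using degassed buffer.

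To tell these apart, and see how much Mylar helps on your scanner, run fresh wrapped and unwrapped samples at identical settings. Take quick scans of both before and after. If wrapping reduces warping, blame heat, whereas equal warping at a steady measured temperature suggests dose. Displacement spreading from one spot suggests a bubble.

For the next real scan, split the exposure into four to eight complete rotations and reconstruct each separately. You'll see when movement begins and can combine the stable ones, or try deformable registration if the changes are small. Keep positioning exposures brief, since they count towards the dose too.

If the walls move before you have enough signal, stain with 1% osmium tetroxide and embed in resin. Photograph the cysts first so you can measure any shrinkage or lumen collapse. Paraffin is the better fallback if you need immunostaining.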